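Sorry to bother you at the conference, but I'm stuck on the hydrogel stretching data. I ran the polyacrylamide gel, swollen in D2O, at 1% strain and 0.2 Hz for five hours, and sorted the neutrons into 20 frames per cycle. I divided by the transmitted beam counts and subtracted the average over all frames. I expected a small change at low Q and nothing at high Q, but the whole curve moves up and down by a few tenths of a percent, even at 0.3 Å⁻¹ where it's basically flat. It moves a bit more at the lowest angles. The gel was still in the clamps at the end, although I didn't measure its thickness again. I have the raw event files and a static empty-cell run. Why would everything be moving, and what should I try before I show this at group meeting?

Most likely the gel is just getting thinner as you stretch it. At constant volume, 1% extension reduces the thickness by about 0.5%, so there is less material in the beam and the whole curve drops, including the flat background. Dividing by transmitted counts corrects for flux and attenuation, but not for thickness. Your effect is about the right size, so the experiment is probably working fine.

You can test this with the files you have:

1. Plot the intensity summed over high Q against strain. Thinning gives a minimum at maximum extension, with an amplitude near half the strain, or up to the full strain if the gel is narrower than the beam. A much larger or distorted response suggests slipping, buckling or a gel edge moving through the beam.
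2. Check the raw incident monitor counts and duration of each frame. Both should be flat, and any modulation points to a binning or normalization problem. Transmission should rise slightly on stretching, though perhaps too little to see. If your transmitted counts come from a spot on a multiwire detector, check that they vary only as thinning predicts, since the readout can add a small frame-locked modulation. If they don't, use the monitor and a calculated transmission instead.
3. Subtract the empty cell from each transmission-corrected frame, then divide each frame by its own high-Q level relative to the cycle average. This removes the thickness factor. Do it before subtracting the average curve, and in that order, because the cell background doesn't thin with the gel.
4. See whether the low-Q excess survives, and compare sectors parallel and perpendicular to the stretch. Network deformation should give different responses, often opposite in sign, which radial averaging largely cancels. A residual confined to streaks or the beamstop edge suggests scattering from moving clamps or gel edges, or readout modulation spreading along the wires from leaked beam.
5. Compare the first and last hours. Drift in the mean level or amplitude would reveal drying or slippage.

At group meeting, show the high-Q trace against strain, then the corrected sector differences. Call the low-Q excess tentative unless it survives those checks. Next time, cycle the empty clamps with the same framing and beamstop, and measure the gel's thickness before and after.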